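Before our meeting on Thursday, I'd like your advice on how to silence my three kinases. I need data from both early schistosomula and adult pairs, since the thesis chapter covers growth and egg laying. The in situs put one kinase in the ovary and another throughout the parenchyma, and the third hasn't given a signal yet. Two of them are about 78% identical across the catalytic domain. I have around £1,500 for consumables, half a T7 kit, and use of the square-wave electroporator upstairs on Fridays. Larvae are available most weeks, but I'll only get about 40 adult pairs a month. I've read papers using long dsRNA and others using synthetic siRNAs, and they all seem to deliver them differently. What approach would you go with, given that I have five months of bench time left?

I'd use long dsRNA for both stages, soaking the larvae and electroporating the adults. It's cheap, and soaking frees you from the Friday slot.

1. In weeks 1 to 3, make two non-overlapping 300 to 500 bp dsRNAs per kinase, plus an mCherry control. Avoid the similar catalytic domains and any shared stretches of 19 nucleotides or more. Check all three genes by qPCR in both stages, since the ovarian kinase may be absent from larvae and the third may be barely expressed.
2. In weeks 4 to 8, soak about 200 larvae per well in 30 µg/ml, replenishing at medium changes. Measure knockdown, including the related kinase, at day 7 and size blind at day 14. If knockdown stays below about 60%, try electroporating, but leave the dsRNA in afterwards, since newly transformed larvae seem to take up most of it from the medium. The benefit of a pulse varies between labs, so run soaking alone alongside.
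3. In months 3 and 4, give adults 25 µg of the best dsRNA in 100 µl, using a 4 mm cuvette and one 20 ms pulse at 125 V. Five pairs per group allows a full replicate from 20 pairs. Aim for three replicates, counting eggs per pair from the start because laying declines in culture.
4. Keep month 5 for confirming hits with the second dsRNA.

Budget roughly £500 for more T7 reagents, £600 for qPCR and £400 for culture. Buy siRNAs only if the similar pair lacks enough unique sequence.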